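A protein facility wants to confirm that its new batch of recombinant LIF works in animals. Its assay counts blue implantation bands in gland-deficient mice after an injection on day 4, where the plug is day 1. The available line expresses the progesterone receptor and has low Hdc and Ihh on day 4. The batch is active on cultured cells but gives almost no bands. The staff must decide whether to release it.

The usual approach reads band number as protein activity, but this assumes that the uterus was ready when dosed. A band requires a competent blastocyst, active LIF and sufficient progesterone priming, all at once.

Normal priming is complete on day 4. A weaker progesterone response, suggested here by Hdc and Ihh, may need d additional days. Injected LIF clears quickly, so an early dose cannot wait for the tissue. It follows that:

Injection day = 4 + d, and scoring day = 5 + d.

To estimate d, find when mutant Ihh, Hdc, Fst and Ltf reach day 4 control levels. A lag of about one day has support from only one line. If the markers never recover, these mice cannot grade the batch.

For d = 1, inject 50 µg intraperitoneally at 09:00 on day 5 and count bands on day 6 against vehicle-treated mutants.

Priming sufficient for attachment may still be insufficient for decidualization. Before blaming poor decidua on the batch, extend priming through progesterone-maintained diapause in both genotypes, then activate with estradiol and LIF.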